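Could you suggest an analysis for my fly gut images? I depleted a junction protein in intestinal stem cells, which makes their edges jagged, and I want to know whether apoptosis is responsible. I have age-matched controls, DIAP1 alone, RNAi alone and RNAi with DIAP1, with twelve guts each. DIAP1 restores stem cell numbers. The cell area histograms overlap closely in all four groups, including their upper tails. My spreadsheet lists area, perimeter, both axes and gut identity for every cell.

You can compare the groups directly, using all the cells. Shape comparisons become misleading when DIAP1 or the knockdown shifts cell size, since bigger cells tend to have more convoluted edges. Your area distributions agree, including the one for DIAP1 alone, so size matching is unnecessary.

Compute each cell's form factor, 4π × area/perimeter², and its aspect ratio, the major axis divided by the minor. A lower form factor at an unchanged aspect ratio points to jaggedness rather than elongation. Reduce both measures to one median per gut, which gives you twelve replicates per genotype.

Run Mann–Whitney tests on those medians. RNAi versus control establishes the defect, RNAi with DIAP1 versus DIAP1 alone shows whether it persists, and RNAi with DIAP1 versus RNAi alone shows whether it is rescued. Give effect sizes as well.

The restored numbers indicate that your DIAP1 works. Should the jaggedness remain at full strength, you can conclude that apoptosis is unlikely to be its main source, although other kinds of cell death remain possible.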